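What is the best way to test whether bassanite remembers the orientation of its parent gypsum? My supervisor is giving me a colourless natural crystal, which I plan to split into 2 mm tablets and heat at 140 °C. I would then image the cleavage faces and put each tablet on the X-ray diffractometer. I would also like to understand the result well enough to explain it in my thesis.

Expect your tablets to show aligned needles outside and unoriented bassanite in bulk. Gypsum ground before heating instead gives grains that diffract electrons locally as single crystals, so tablets alone could make you miss inheritance. This is known for one pure natural gypsum, with powder heated only at 130 °C, so use that temperature.

1. Most importantly, grind to micrometre grains first. Then heat for 1 hour.
2. Sieve below 35 µm, give the powder 20 seconds of sonication in absolute ethanol, and put it on carbon-coated grids.
3. Acquire electron diffraction from areas around 400 nm across on several grains. Keep to about 3,400 electrons/Å² at 200 kV, or you risk making insoluble anhydrite and calcium oxide.
4. Reject anything with calcium oxide rings, or with the weak odd-l h0l spots missing along [010].
5. Read single-crystal bassanite patterns as support for inheritance in small grains only, since grinding may affect the mechanism. An actual orientation relationship needs the same grain indexed before and after.

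As for why, the explanation is unsettled. A likely one is that water trapped in large pieces dissolves gypsum and precipitates unoriented crystals. Cavities and random fibres inside partly converted pieces fit that idea without proving it. Alternatively, shrinkage and cracking might rotate oriented domains, which a wide X-ray beam would average into rings. Present both in your thesis. The procedure is workable under either, so this doesn't change what you should do.

You can also heat 1 mm pieces together with narrow flakes tens of micrometres thick from your crystal, taking identical rotation X-ray measurements before and after. Score only bassanite, as surviving gypsum looks like inheritance. This can reveal a size effect but cannot explain it. Keep tablets if both sizes give spots or arcs aligned with the parent, switch to flakes if only they do, and otherwise stay with ground grains and low-dose electron diffraction.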